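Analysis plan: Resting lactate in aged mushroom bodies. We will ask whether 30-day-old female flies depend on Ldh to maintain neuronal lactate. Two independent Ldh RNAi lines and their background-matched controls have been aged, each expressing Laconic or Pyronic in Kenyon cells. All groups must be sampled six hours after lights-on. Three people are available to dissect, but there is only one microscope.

Preparation. Sequential live recordings would spread sampling across the day. We will instead image fixed brains, in which both sensors can preserve steady-state genotype differences. Brains will be dissected in PBS with matched, minimal delays, fixed for 45 minutes in ice-cold 4% paraformaldehyde, rinsed, and mounted uniformly.

Validation. Because the approach rests on sparse evidence, we will first require identically processed brains to show a lower Laconic ratio after 40 mM lactate than after PBS. That shift and the between-brain variability will guide sample size.

Outcome. Following 458 nm excitation and linear unmixing, we will compute R = YFP/CFP. The brain is the statistical unit. The primary contrast is each knockdown against its control in γ lobes, analyzed separately because pooling lobes could dilute the effect.

Interpretation. Higher Laconic R will indicate less lactate, consistent with Ldh supplying the resting pool. Lower Pyronic R, indicating more pyruvate, would argue against a shared fluorophore artifact. A change in the Ldh-poor α lobes will prompt a search for technical causes. We will not estimate concentrations or flux.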